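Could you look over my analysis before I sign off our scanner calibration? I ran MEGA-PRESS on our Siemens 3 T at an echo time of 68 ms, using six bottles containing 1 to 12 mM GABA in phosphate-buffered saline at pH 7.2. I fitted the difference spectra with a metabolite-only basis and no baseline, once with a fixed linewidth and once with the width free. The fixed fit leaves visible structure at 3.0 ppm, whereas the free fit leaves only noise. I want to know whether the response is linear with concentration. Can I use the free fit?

Your bottles contain only GABA and buffer, so your basis already describes everything that should be edited at 3.0 ppm. Yes, use the free fit.

A clean residual would deserve suspicion in brain spectra. There, macromolecules supply about half of the 3.0 ppm peak, and a separate feature often lies at 3.2 ppm. If the basis contains only metabolites, GABA can widen to cover both, giving a tidy fit and a probably inflated estimate. One then has to judge models by what the GABA component covers and how well its estimates follow grey matter fraction.

Your solutions have no macromolecules or other tissue signals for GABA to absorb. The fixed width most likely just fails to match your shim, so the smaller residual has its usual meaning. I would proceed as follows.

1. Correct frequency and phase, average the transients, and form the difference spectrum in the same way for every bottle.
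2. Keep the basis simulated for your sequence, and fit amplitude, frequency, phase and linewidth. Do not add a macromolecule component, which could only take signal away from real GABA.
3. Confirm that each residual resembles the noise in an empty part of the spectrum, as you would for any fit.
4. Divide each GABA area by that bottle's unsuppressed water area, if you recorded it, to remove differences in coil loading and gain.
5. Regress the result on prepared concentration. Look for an intercept compatible with zero and for regression residuals without curvature.
6. Report the slope and intercept with confidence intervals, along with the temperature and pH, since these affect the spectrum.

You can label the quantity GABA rather than GABA+. The calibration will tell you whether the response is linear in solution, while the model for any later brain scans will need to be chosen separately.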